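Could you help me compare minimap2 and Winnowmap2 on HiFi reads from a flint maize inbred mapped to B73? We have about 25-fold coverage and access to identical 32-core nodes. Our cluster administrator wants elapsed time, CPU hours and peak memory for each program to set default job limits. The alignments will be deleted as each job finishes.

An ordinary timing comparison will do. Mapping one maize line to another becomes troublesome when the alignments feed a variant caller, because reads with no one-to-one place in the reference produce false calls even in confident regions. Your only outputs are resource figures, and handling those reads is part of the workload you want to measure.

Give both programs the same complete read file, reference and thread count, each with its recommended HiFi settings. Keep the output format and storage location the same, and note the software versions.

Run each job on an otherwise idle node under /usr/bin/time -v. Record wall-clock time and maximum resident set size, and add user and system time to obtain CPU time. Time the preparation separately, including minimap2 indexing and the repetitive k-mer counting that Winnowmap2 needs, since those files can be reused.

Repeat each run a few times. Then send your administrator the median times and the highest memory reading for each aligner, and set the job limits with some headroom above them.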